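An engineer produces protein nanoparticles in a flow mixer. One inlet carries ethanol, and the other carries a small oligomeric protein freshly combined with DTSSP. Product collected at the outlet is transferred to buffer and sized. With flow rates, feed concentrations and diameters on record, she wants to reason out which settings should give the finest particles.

Begin with what sets a diameter. Ethanol lowers protein solubility, molecules gather into clusters, and clusters collide. At constant density, diameter scales as the cube root of the number of molecules that stay together.

Suppose that many contacts are reversible. Crosslinking a contact prevents separation but does not prevent the next arrival. More DTSSP during assembly should therefore retain more molecules per particle, so increasing it to halt growth can backfire.

To compare feeds, divide protein concentration in mg/mL by subunit mass in kDa, giving subunits in mM. It follows that:

Molar excess = DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL).

Bridging is least when this excess is zero during mixing. She should therefore omit DTSSP from the feed, pellet the outflow, and sonicate it into amine-free aqueous buffer. She can then fix it with 5 mM DTSSP for one hour at 4 °C and quench with Tris.

This argument assumes an untested mechanism and supplies no growth rate per dose. Replicate runs with and without early DTSSP, checked for size and protein recovery, will show whether it holds in her mixer.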